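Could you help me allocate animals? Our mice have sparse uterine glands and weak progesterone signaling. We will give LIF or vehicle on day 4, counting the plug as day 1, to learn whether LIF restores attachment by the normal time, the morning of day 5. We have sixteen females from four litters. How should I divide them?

You are holding impaired animals to a normal deadline, which can make a delay pass for a permanent defect. Uteri like these may prime slowly, ignoring LIF on day 4 but accepting it on day 5. That misleads anyone asking whether rescue is possible at all.

Your question, however, is whether attachment happens on time. Late and never both mean no, so a lag cannot change your answer.

Keep the day 4 injection. Assign eight females to LIF and eight to vehicle, randomizing within litters. Give blue dye on the morning of day 5, count sites blind, and treat each female as one replicate. Report the proportion with attachment by that morning.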